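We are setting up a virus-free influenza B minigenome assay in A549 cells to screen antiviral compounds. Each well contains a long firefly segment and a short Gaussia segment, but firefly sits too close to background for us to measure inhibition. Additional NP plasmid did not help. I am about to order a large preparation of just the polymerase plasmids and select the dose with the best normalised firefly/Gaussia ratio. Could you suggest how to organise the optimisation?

Raise NP and polymerase in proportion, and select the dose by raw firefly in wells holding both reporters. NP can be adequate now yet insufficient after polymerase increases. Polymerase alone may then dim the longer reporter while flattering the normalised ratio, leaving you even less room to detect inhibition. This expectation comes from a different system, so check before ordering. Compare your current recipe with extra NP, extra polymerase and both, at equal total DNA, running the reporters separately and together. Accept a recipe only if replicated mixed wells give more firefly than they do now.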